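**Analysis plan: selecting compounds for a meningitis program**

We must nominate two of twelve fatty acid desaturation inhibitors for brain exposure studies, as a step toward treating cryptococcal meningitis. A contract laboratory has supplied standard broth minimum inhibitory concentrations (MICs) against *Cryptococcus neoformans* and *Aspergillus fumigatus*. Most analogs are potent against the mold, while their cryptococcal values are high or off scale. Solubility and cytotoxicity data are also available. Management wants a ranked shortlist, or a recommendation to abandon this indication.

The natural first move is to sort the existing cryptococcal MICs and discard the off-scale analogs. That could eliminate the best candidate or end the program wrongly. Standard MICs are measured in air, and an inhibitor of this pathway can fail there while inhibiting *C. neoformans* at the 5% CO2 typical of tissue. We will therefore treat every analog as unresolved until it has been tested both ways.

**Measurements.** Each analog will be diluted twofold from 64 to 0.125 µg/mL, as solubility allows, in RPMI 1640 containing 165 mM MOPS at pH 7 and no serum or Tween 80. One suspension per isolate will supply two plates at 1,000 cells/mL and 200 µL per well. Under gas-permeable membranes, one will incubate in air and one in 5% CO2, both for 72 hours at 35°C. Fluconazole will serve as a comparator, and runs will be repeated independently.

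**Validity.** We will accept plates only if pH is maintained and drug-free growth is adequate. The endpoint will be complete visual inhibition relative to controls sharing that atmosphere.

**Calculation.** For every analog and isolate, the shift equals MIC(air) / MIC(CO2). Off-scale air values yield lower bounds. Repeatable shifts of at least fourfold will count as real. We will apply no common correction factor, because the evidence for this inhibitor class rests on a single compound.

**Selection.** The ranking will use the CO2 MIC. Analogs approaching their *Aspergillus* potency will qualify, subject to acceptable solubility and cytotoxicity. We will recommend abandoning the indication for lack of activity if the series fails in both atmospheres.

**Follow-up.** Finalists will undergo an oleic acid checkerboard in CO2. Rescue would support the pathway without identifying the target, and would not by itself disqualify an analog. The shortlist will show both MICs with their conditions and state that efficacy in cryptococcal infection remains untested.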